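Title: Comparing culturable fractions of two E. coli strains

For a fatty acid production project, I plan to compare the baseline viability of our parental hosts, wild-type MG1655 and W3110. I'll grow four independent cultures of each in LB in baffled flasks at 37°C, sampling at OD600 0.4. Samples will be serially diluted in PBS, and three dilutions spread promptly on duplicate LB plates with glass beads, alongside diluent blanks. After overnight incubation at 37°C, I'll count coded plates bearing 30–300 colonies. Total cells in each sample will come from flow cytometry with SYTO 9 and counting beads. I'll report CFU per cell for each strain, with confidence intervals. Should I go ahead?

Your ratio combines two counting methods, so the question is whether either would treat the strains differently. MG1655 and W3110 could differ in cell size and therefore in cell number at OD600 0.4. That would matter if optical density were the denominator, but you use it only to choose the sampling point and count cells directly in each sample.

Clumping deserves a thought, because K-12 strains can differ in surface adhesins. However, a dividing pair or small clump generally gives one colony and one cytometer event, so its effect largely drops out of the ratio. A bias would require substantial aggregation that breaks up differently in the two workflows, which seems unlikely in well-shaken exponential cultures.

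SYTO 9 brightness can vary with permeability and nucleic acid content, but you are counting events, and growing E. coli should stain well above background. The dye also labels membrane-damaged cells, as a total count requires. An error in the stated bead concentration would shift both absolute fractions by the same factor and leave their ratio intact.

Laboratory stocks of these strains can also differ in RpoS status, which could affect survival during handling. That matters much more in stationary phase or prolonged starvation than during brief dilution in PBS followed by prompt plating on LB. Glass bead spreading is mild, and your counting range limits colony overlap. Both strains will probably give values near one, with occasional estimates slightly above it from ordinary counting and pipetting error. Similar values would still be a useful answer to a question about baseline viability.

I would go ahead as planned. I am fairly confident that the risk of a strain-specific measurement bias is low, and that CFU per counted cell will fairly compare culturability under these growth conditions.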